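A RELAX test on a whole clade can give the wrong direction of selection for part of that clade, even when its members are close relatives sharing a habitat. For the sodium channel gene SCNN1D, pinnipeds tested together show intensified selection. Tested separately, eared seals show significant intensification, while true seals, which include species where the gene is a pseudogene, show significant relaxation. Stopping at the pooled result means missing the relaxation and reporting its opposite.

The analysis at risk is any that labels several lineages as one test group, for example to ask whether a gene lost constraint after a change in habitat or diet. Be especially alert when the lineages differ in gene status, or when a group containing pseudogenes comes back as intensified.

RELAX fits a single selection intensity, K, to all test branches, with K below 1 meaning relaxation and K above 1 meaning intensification. When subclades have shifted in opposite directions, a pooled result in either direction must misdescribe one of them. In the example, the intensification comes from one family and hides the relaxation in the other. The biological reason for their difference is unknown.

Run RELAX on each major subclade before reporting a clade-wide direction or dismissing relaxation. Splitting reveals relaxation that pooling hides. Choose the subclades in advance, using families or the deepest well-supported splits, and correct for multiple tests.

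Using your existing alignment, test each subclade against the same outside reference, keeping the other focal subclades out of that reference. Then compare each K with the pooled K, looking for a significant shift in the opposite direction.

Read the results alongside a map of inactivating mutations, because RELAX does not always track gene loss. A pseudogene confined to one species can give no significant signal, and intact, expressed genes can be significantly relaxed.

The reversal is established for one gene in one clade, which does not tell you how common it is. Testing a subclade does not always reveal a conflict: the same gene is relaxed both in another mammalian clade and in a subclade within it, and its three partner genes show no significant shift in either seal family. But every pooled RELAX test fits a single K, so check other genes and clades too, even when all their sequences are intact.

If the subclades agree in direction, keep the pooled result as your summary. If they shift significantly in opposite directions, report each separately and drop the clade-wide claim.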